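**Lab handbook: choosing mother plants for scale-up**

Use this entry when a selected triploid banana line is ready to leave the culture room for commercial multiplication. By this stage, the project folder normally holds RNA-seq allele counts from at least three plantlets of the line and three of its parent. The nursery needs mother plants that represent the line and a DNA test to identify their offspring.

The usual practice is to choose plants using only variants shared by all replicates. That can overlook the line's predominant deletion, because plantlets may contain different cell lineages, and you could multiply plants that lack it.

1. List well-covered sites heterozygous in every parental sample, because these can reveal allele loss.
2. Scan each plantlet separately for complete or partial losses across neighboring genes, since pooling masks them. Keep every run exceeding the variation among parental samples, even if it occurs once.
3. Sequence two sites per region in genomic DNA and run digital PCR, because expression bias can imitate deletion.
4. Genotype dozens of plantlets beside parental controls, since a few replicates cannot establish prevalence.
5. Test roots, rhizome and leaves of prospective mothers, because a chimera's organs can differ. Prefer plants with the predominant genotype throughout, and recheck their offspring and the trait.
6. Build the identity test from point variants shared by all replicates and absent from the parent and relatives, since it must recognize every plant. Validate it in independent plants.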